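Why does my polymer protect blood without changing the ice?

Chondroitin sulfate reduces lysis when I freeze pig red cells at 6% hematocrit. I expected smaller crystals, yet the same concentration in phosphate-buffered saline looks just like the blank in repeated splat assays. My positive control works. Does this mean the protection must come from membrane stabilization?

No, you haven't yet tested the mixture you freeze. Red cells can reveal inhibition that a polymer lacks on its own, although the evidence is sparse and may not extend to yours. Run replicated splats of saline, polymer, cells, and polymer plus cells, keeping both suspensions at 6% hematocrit. Calculate the percentage by which the polymer shrinks grains in each pair, using cells alone as the baseline for the combination. A clear reduction with cells, exceeding any without them, keeps recrystallization inhibition in play. No reduction in either pair argues much more convincingly against it.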